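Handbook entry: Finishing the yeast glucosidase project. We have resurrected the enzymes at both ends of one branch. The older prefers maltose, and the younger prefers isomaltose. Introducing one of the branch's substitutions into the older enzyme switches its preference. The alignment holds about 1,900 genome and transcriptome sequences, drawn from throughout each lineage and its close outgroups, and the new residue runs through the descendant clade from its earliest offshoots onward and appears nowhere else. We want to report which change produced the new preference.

A successful swap can mislead when an ancestor rests on a few descendants. If those descendants acquired the residue separately, reconstruction may combine their gains into one early event, and the mutant will work anyway. Here the sampling is dense, the earliest offshoots carry the residue, and the close outgroups lack it. That supports one origin on this branch, so complete the usual attribution with the existing alignment.

1. Record the site's posterior probabilities at both nodes, and save the tree with residues marked at the tips. Readers need this evidence for the timing, which an assay cannot supply.

2. Purify the older enzyme, the younger enzyme and the single mutant side by side, using independent preparations. This keeps a poor batch from passing for an evolutionary difference.

3. Measure initial rates over a range of concentrations of each sugar. Divide kcat/Km for isomaltose by kcat/Km for maltose, because this ratio separates a change in preference from a general change in activity.

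4. Compare the mutant's ratio with those of both ancestors. If it falls short of the younger enzyme, add other substitutions from the branch, beginning with those within about 10 Å of the sugar and retained in most descendants. Test combinations, since one residue's effect can depend on another.

5. Restore the old residue in the younger enzyme. This shows whether the new preference still depends on the substitution once the other changes are present.

6. Repeat the forward swap in a plausible alternative reconstruction of the older enzyme. The effect should survive different choices at uncertain sites.

7. If the effect holds, report the substitution as a likely historical cause of the new preference, and state how much of the shift it explains. Both its placement and its effect are then supported, and another round of sequence collection is unnecessary.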